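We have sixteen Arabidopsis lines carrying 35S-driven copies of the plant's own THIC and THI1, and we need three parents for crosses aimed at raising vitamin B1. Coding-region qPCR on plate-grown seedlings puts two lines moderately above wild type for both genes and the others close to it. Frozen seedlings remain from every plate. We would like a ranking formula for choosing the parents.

Start with what the primers count. For either gene, let W be the wild-type transcript level, N the native level in a line, and T the transgenic level. Coding-region primers amplify both sources, so the measured fold change is

R = (N + T)/W.

Ranking by R assumes that N stays equal to W. However, a boosted pathway can turn native expression down. Thiamin pyrophosphate (TPP) represses THIC through a riboswitch, and THI1 can apparently fall too, although it has none. Writing N = fW gives

R = f + T/W.

Thus R = 1 fits both a silent transgene and an active one that replaces lost native transcript. Both totals can look normal while free thiamin is up more than tenfold. Keep all sixteen lines and measure what R cannot reveal.

1. Measure each total alongside a transcribed region unique to each transgene, confirming that wild type gives no transgene signal. Use RNA and metabolites harvested from the same plates at one time of day.
2. Calibrate totals to wild type and transgene signals to a weak, confirmed overexpressor. The denominators differ, so subtraction cannot recover N.
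3. Quantify thiamin, thiamin monophosphate (TMP), TPP, and the precursors HMP and HET by LC–MS/MS. Treat half of each extract with phosphatase. Treated minus untreated values give the phosphorylated pools.
4. Calculate total B1 = thiamin + TMP + TPP in moles, and check it against thiamin in the treated half.

Rank lines with confirmed transgene expression by total B1, and list free thiamin separately. Free thiamin starts at only a few percent of the pool, so a fall in TPP can cancel a large rise in it.

The evidence for native repression in such lines is indirect and limited to seedlings. You can measure f yourself by assaying an untranslated region found only in the native transcript.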